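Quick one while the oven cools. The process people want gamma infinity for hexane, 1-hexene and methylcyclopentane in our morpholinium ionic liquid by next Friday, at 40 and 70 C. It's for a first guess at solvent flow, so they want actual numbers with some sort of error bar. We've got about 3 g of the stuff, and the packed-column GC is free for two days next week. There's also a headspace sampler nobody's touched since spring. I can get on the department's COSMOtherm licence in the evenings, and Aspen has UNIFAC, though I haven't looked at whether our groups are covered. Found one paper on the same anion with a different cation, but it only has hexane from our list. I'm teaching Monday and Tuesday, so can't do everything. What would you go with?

I'd measure them on the packed-column GC. Three solutes at two temperatures will fit into two days if the columns are ready beforehand. Leave the headspace sampler, which could take that long to revive, and UNIFAC, which is unlikely to have the parameters.

First check that your sample stays liquid at 40 °C, as many morpholinium salts don't. If it freezes, measure at three temperatures above the melting point and extrapolate ln gamma against 1/T, labelling the result as a subcooled value.

This week if you can, coat dried Chromosorb W at about 20 and 30%, using roughly 1 g of liquid for each, and pack two columns. Dry the packing under vacuum, weigh carefully what goes in, and condition overnight under dry carrier at about 80 to 90 °C.

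Run one column per day at both temperatures, with triplicate injections of 0.1 to 0.2 µL or a little vapour. Retention will be short, so use a low flow, around 10 mL/min, and measure the dead time carefully with methane, or air on a TCD. Record the flow and the inlet and outlet pressures, apply the usual corrections, and repeat hexane at the end to check for drift.

The second loading matters because these hydrocarbons can adsorb on the liquid surface, making gamma look too low and the solvent flow too small. If the columns disagree, plot net retention volume per gram of liquid against reciprocal loading and use the intercept. If they agree, about 5 to 10% is a reasonable error bar. Otherwise, widen it to cover the correction. With time for only one column, use 30% and flag gamma as probably low.

Spend one evening on COSMOtherm as a fallback, including the paper's liquid so that you can scale to its hexane value. If your anion is diethyl phosphate, start with the cheapest level, BP-SVP-AM1. It tends to run low for hydrocarbons, but TZVP runs lower and TZVPD-FINE can put alkanes about tenfold too high. That doesn't hold everywhere, so whatever your anion, check all three against that hexane value before scaling, halving gamma for separate ions unless the software already has. If the GC fails, send the estimates from the closest level as good to perhaps a factor of two, and ask the process people to run both ends.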